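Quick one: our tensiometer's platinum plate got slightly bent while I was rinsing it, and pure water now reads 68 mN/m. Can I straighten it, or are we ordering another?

You can usually straighten a slight bend, so don't order yet. Water should read 72.8 mN/m at 20 °C or 72.0 at 25 °C, and contamination from handling could explain your shortfall as easily as the bend.

1. Lay the plate between two clean glass slides and press gently, without rubbing or flexing it repeatedly. Straighten the stem separately with smooth tweezers, sparing the weld.
2. Hang it just above water and compare the bottom edge with its reflection. The gap should be even, and the plate vertical from the side.
3. Rinse with ethanol, then ultrapure water, and flame briefly to dull red. Let it cool, and handle it only by the stem.
4. Measure fresh ultrapure water in a thoroughly cleaned dish three times. Within about 0.5 mN/m of the expected value is good enough to carry on.

If the reading falls with time, suspect surfactant in the water or dish. If it is steadily low, check the balance calibration and the plate dimensions in the software, then try pure ethanol, about 22.3 mN/m at 20 °C. Correct ethanol with low water points to contamination or poor wetting, while both being about 6% low points to geometry or calibration.

Replace the plate if it stays creased or twisted, the weld is cracked, or it still reads low after these checks.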